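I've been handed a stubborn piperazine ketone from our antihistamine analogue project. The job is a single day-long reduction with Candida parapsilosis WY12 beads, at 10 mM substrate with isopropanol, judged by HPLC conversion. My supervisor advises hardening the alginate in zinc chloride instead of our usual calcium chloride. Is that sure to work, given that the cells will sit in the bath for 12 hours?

If I stay with calcium, I should expect to forfeit something like 10–30 percentage points of conversion. So yes, the swap works for this strain on the small group of slow piperazine ketones it is known for, and that includes the 12-hour soak. It doesn't promise completion, because a really stubborn ketone can improve and still convert poorly. Zinc might help a reductase or make the cells more permeable, but neither idea has been tested.

My strain, loading and cosubstrate all fit. Rehearsing on an easy ketone wouldn't reveal the benefit, since both gels would end up about level. The shorter life of zinc beads would matter only if I were recycling them.

I'll drip my slurry into chilled 2% w/v zinc chloride, give it the whole 12 hours, and wash three times with 50 mM Tris at pH 7.5, bottling the zinc waste. Then I'll run the fresh beads at 300 mg per mL in 25 mM Tris, pH 7.0, with 4% v/v isopropanol, shaking at 30 °C for 24 hours.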